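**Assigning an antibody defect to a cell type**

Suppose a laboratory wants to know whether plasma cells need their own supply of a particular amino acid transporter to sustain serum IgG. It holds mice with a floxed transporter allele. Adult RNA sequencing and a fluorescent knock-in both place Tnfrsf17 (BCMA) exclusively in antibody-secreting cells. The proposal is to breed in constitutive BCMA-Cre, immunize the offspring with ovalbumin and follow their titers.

Most investigators would make the cross and attribute falling titers to plasma cells. However, the transporter could be missing everywhere. Tnfrsf17 is transiently transcribed at the 4- to 8-cell stages, and this driver can label the entire mouse. Deletions outlast the expression that caused them, so adult fluorescence gives no warning.

First inspect any candidate driver's expression, stage by stage, from oocytes until after implantation. Here, consider inducing CreERT2 in adults, with uninduced controls. Because floxed alleles recombine with differing ease, test non-lymphoid tissue for transporter deletion before calling the defect plasma-cell-intrinsic.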